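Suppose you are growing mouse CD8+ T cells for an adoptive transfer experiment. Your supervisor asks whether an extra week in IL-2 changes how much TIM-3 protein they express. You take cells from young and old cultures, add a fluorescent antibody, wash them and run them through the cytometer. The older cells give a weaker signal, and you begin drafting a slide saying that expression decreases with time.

Before you finish that slide, remember that antibodies do not cross an intact membrane. You have measured what the cells display. Human effectors grown in IL-2 can lose surface TIM-3 while gaining total protein, because much of it sits inside. The evidence is narrow, and your mouse cells may differ, so you have to measure both.

At each harvest, stain for CD8, add a fixable viability dye and divide the sample. Give both halves saturating anti-mouse TIM-3 for thirty minutes on ice. Wash, fix, permeabilize and block both. Now comes the step that matters most: stain one half again with the same conjugate, and give the other only buffer. Wash and acquire. The first half reports total protein, and the second reports surface protein.

Subtract each half's matched background, then calculate old over young separately for surface and total. If surface falls while total rises, your slide had the expression change backwards.

Permeabilized cells are sticky, so titrate that second stain against TIM-3-negative cells. Finally, verify the total by immunoblot and the location by confocal microscopy.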